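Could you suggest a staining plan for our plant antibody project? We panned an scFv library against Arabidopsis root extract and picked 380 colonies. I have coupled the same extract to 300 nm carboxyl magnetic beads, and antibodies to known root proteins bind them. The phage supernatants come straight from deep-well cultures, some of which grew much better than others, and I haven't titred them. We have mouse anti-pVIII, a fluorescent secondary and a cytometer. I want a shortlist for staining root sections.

Your uneven cultures probably differ widely in phage yield. Anti-pVIII labels nonspecifically stuck phage too, so washing before adding it can make prolific clones resemble binders. Keep the free phage present during primary staining. They probably soak up surplus antibody, although that explanation is untested.

Incubate 100 µL of supernatant with 40 µL of beads (about 200 ng protein) overnight at 4°C. Without spinning or washing, add anti-pVIII to 1 µg/mL and shake for an hour at room temperature. Only then spin at 8,000 × g for 10 minutes, discard the liquid and wash once in PBS. Stain with secondary at about 4 µg/mL and record the geometric mean of 10,000 events.

Plant extract may behave differently, so first run phage lacking scFv at 10^8 to 10^10/mL, with and without an early wash, and adopt whichever gives the flattest, least variable background. Include a known binder if available, since competition can dim real signal.

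Shortlist clones reaching twice the control average, an arbitrary but workable line, then titre, sequence and test them on roots.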